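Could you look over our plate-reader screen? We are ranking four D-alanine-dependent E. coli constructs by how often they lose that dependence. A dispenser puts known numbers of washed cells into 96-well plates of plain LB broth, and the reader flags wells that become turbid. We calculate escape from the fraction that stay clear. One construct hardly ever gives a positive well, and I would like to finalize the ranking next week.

Split each culture between LB and an osmoprotective broth before ranking anything. A clear well may have received a weak-walled escapee that burst. LB can miss most escapees, and miss them unequally between constructs, so your leader may lose its advantage.

1. Mix equal volumes of separately autoclaved 75 g/L brain-heart infusion and 200 g/L sucrose containing 10 mM magnesium sulfate.
2. Dispense several dilutions of washed, independent cultures, including the parent. Measure viable input in each medium with 200 µg/mL D-alanine.
3. Read at 37°C until no new wells turn positive, then confirm positives by subculture in the same selective broth.
4. Calculate frequency as −ln(P)/n, where P is the fraction of negative wells and n is viable cells per well. If all are negative, the 95% upper bound is 3 divided by total cells tested.
5. Report both media with confidence intervals, and rank constructs by their higher frequency.

This broth adapts an agar recipe, and osmotic rescue is likely but unproven, so let your paired wells establish the size of the effect.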